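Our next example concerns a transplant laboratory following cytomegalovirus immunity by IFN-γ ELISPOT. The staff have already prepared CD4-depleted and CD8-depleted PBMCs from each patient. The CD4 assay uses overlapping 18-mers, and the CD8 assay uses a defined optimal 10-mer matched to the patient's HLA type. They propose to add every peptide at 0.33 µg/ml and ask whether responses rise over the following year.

Can one concentration serve both assays? It causes trouble when both subsets receive 18-mers. CD8 cells then need about 3.3 µg/ml, whereas CD4 cells seem to do better with a tenth of that. But look at what these CD8 cells receive. An optimal 10-mer fits class I molecules without trimming and generally stays active at the low dose, so the reason for raising the concentration is absent. The laboratory should go ahead with 0.33 µg/ml throughout, include its normal controls, and compare background-subtracted counts across visits.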